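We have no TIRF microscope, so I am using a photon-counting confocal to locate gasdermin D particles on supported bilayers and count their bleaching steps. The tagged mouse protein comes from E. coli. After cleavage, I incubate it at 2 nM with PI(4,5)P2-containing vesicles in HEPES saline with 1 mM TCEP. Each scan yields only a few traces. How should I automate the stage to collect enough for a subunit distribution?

Try removing the TCEP before automating anything. At nanomolar gasdermin D, 1 mM reductant can suppress stable membrane binding, so extra scans would only sample whatever remains. DTT and 2-mercaptoethanol do the same. Exchange both protein and caspase into reductant-free saline, then compare particles per area with and without TCEP before interpreting bleaching steps. Findings vary between labs, so you need that check. If the TCEP was meant to protect cysteines, first run hydroxylamine-dependent thiol capture, because protein from E. coli can already be S-acylated.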